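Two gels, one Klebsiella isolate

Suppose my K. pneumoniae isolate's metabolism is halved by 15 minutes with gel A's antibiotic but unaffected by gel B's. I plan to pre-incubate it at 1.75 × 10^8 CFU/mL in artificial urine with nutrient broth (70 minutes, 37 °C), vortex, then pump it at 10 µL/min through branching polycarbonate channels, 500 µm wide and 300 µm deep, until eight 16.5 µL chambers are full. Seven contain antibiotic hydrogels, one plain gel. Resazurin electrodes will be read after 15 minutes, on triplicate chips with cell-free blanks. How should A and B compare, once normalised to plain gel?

Splitting one sample among several chambers works most simply for dissolved substances, which follow the liquid. Applying it to bacteria assumes that they are small, dispersed and slow to settle or stick. If this isolate failed those conditions, a chamber receiving fewer cells could look inhibited. Erasing A's effect would take twice the control's cell load, and giving B a similar false effect would take half.

Klebsiella cells are nonmotile and only a micrometre or two long, so they are tiny beside these channels. The inlet velocity is about 1 mm/s, and filling 132 µL takes about 13 minutes. With settling at roughly 0.1 µm/s, cells drop only a few micrometres in a transit of tens of seconds. Each chamber receives about three million cells even before allowing for growth, making sampling variation negligible. Capsule and fimbriae can affect clumping and adhesion, but a briefly incubated, freshly vortexed suspension is unlikely to lose half its cells in one branch. Unequal branch flows would mainly change filling time, leaving concentration much the same.

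Timing also matters because resazurin consumption accumulates. If inhibition develops gradually and reaches half only at 15 minutes, dye reduced earlier still counts. A steady decline from full to half activity would give about 0.75 of control consumption. Exposure during filling would tend to bring that figure closer to 0.5, and neither case changes the ranking.

Gel A should therefore show clearly lower metabolic activity than B: about 0.5 of plain gel if the halving applies across the measurement, somewhat higher if onset is slow, against about 1.0 for B. These ratios should be calculated from each gel's change relative to its cell-free blank. If the electrodes measure remaining resazurin, A will retain the larger raw current, while B will resemble plain gel.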